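Dendritic calcium rises when N-type calcium channels are blocked, so a hurried reader might decide that they admit none. They do admit it, but they also switch on potassium channels that shorten the spike. Blocking them prolongs entry elsewhere. Even a selective drug can disturb whatever is coupled to its target.

Exercise.

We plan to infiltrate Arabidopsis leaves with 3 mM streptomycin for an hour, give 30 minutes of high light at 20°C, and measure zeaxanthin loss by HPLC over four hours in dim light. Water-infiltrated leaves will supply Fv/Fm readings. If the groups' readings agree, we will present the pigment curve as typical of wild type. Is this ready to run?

Solution. The plan trusts a blocker to leave a linked process alone, although effects can travel along such links unseen. Photosystem II repair corresponds to the calcium channel, and zeaxanthin epoxidation to its partner. The direction has to be learned separately: the curve will fall too slowly to be typical.

Streptomycin retards epoxidation even when Fv/Fm agrees with controls, and even though the epoxidase is made outside the chloroplast. Unlike the channel coupling, the link is unproven, but it may run through blocked repair.

Amend the plan by freezing the water-treated leaves for HPLC too, at every time point. Compare de-epoxidation states, with enough replicates to resolve about ten percentage points, and present the water curve as the typical one.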